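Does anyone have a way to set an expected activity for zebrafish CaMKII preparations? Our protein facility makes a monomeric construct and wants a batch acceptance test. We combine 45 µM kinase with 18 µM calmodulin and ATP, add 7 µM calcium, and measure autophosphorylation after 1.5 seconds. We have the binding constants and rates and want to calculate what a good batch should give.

Calmodulin's N-lobe exchanges calcium rapidly and its C-lobe fills slowly, so a small, brief dose probably leaves few molecules completely loaded. A target based on equilibrium loading could be about a hundredfold too high and fail good batches. Counting only complete molecules as kinase binders offsets just a few-fold.

Instead, integrate binding rates for zero, one or two ions on each lobe, on and off kinase, with calcium conserved. Let bound subunits pair and phosphorylate until 1.5 seconds. That gap is only a model prediction, so check your target against a trusted batch.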